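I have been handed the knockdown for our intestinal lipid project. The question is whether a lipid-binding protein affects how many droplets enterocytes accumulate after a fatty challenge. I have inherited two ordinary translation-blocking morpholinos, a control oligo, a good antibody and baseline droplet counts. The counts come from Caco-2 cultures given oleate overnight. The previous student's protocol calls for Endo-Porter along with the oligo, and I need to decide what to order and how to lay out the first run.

A hasty run with oligo alone could label this protein dispensable when I had never lowered it. Ordinary morpholinos at routine doses generally reach the cytosol of cultured cells poorly.

When could I omit the delivery reagent? In zebrafish larvae at about 6–8 days, specialized mid-intestinal enterocytes pinocytose enough plain oligo from the water to give partial knockdown. Insisting on a carrier there would add needless work. But my counts come from Caco-2, a human cell line. An intestinal origin does not make these the same specialized cells, so the inherited protocol is the sensible one, and I will order the Endo-Porter.

1. I will check that both oligos match the human transcript, then seed replicate wells at the density used for the baseline counts.
2. I will titrate the reagent and oligo within the supplier's recommended ranges, watching viability. With a fluorescent control oligo in live cells, I want diffuse cytosolic and nuclear signal, because puncta alone suggest endosomal trapping.
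3. I will set up untreated, reagent-only and control-oligo wells beside each targeting oligo. This will show whether delivery itself changes lipid storage.
4. I will measure the protein by western blot at 48 and 72 hours, normalizing to total protein. Translation blockers need not reduce the mRNA, so quantitative PCR would not answer that question.
5. Once the protein has fallen, I will add oleate overnight, confirming in parallel wells that depletion lasts to the endpoint.
6. I will stain droplets and nuclei, image with fixed settings, and count droplets per cell blind to treatment. I will repeat this on independent passages.

I will believe a phenotype if both oligos produce it in healthy cells and it tracks the loss of protein. If nothing changes and substantial protein remains, I will propose a knockout.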